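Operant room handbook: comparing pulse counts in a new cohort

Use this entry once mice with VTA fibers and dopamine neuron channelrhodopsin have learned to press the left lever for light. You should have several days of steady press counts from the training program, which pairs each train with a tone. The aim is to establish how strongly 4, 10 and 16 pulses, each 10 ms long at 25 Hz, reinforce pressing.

1. Switch off the tone, because it can maintain pressing by itself.
2. Make presses ineffective for 1 s after each train ends. Without this lockout, all three trains may push mice to their speed limit and appear equal.
3. Give one train length per session, using 10-minute blocks at 0, 1, 3, 10 and 0 s. The closing block checks fatigue.
4. Count presses in each block's final five minutes, when rates have adjusted. Take square roots and test train length by lockout within mice. Avoid scoring trains earned, which the schedule caps.
5. Record unrewarded presses during light and lockout separately, so you can see whether longer trains merely collect more presses during stimulation.
6. Extend the wait slightly if nothing drops, and cut it if everything does. Verify this in each cohort, since evidence is thin and labs disagree: 3 s can suppress mice, although rats can manage 20 s.
7. Pilot ratios before adopting them. Fifteen presses can collapse mouse responding, while 5–10 can distinguish frequencies in rats but remain unproven for durations.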